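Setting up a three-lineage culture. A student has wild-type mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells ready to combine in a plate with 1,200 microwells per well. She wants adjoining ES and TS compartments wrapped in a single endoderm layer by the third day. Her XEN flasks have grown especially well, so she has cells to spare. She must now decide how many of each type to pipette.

Start with only four or five XEN cells per microwell, alongside five or six ES and twelve to sixteen TS cells. For this plate, 6,000 XEN, 7,200 ES and 18,000 TS cells per well would be suitable.

Using the spare XEN cells seems likely to improve the covering, but XEN grips ES more firmly than TS does. Around ten per microwell can surround the ES cluster and leave TS outside. Five cannot cover it in time, so TS attaches and XEN later extends over the pair. The arrangement is largely settled within a day.

These numbers rest on limited evidence, and not every laboratory sees the same effect. Test them by running three, five, seven and ten XEN cells with the other inputs unchanged. Stain for each lineage on days 1 and 3, accepting an incomplete coat at the first examination. Adopt the dose that most often gives direct ES–TS contact with both compartments finally enclosed. Even then, most wild-type aggregates will be imperfect. Titrate again after changing the ES input.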